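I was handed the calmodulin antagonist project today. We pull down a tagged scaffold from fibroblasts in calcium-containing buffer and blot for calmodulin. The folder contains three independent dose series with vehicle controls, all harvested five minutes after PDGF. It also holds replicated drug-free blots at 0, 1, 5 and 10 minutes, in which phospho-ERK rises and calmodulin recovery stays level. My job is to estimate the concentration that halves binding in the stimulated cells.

I first need to know whether stimulated vehicle is a sound reference. It would be a poor one if the growth factor emptied the complex. EGF does that to calmodulin and KSR1, and an antagonist that stops the release can leave more complex than vehicle without strengthening resting binding at all.

Here, calmodulin recovery is steady across the PDGF time course, and the phospho-ERK rise tells me the cells responded. There is no stimulus-driven release for the drug to prevent at my harvest time. I can use the usual dose-response analysis.

I will check that the bands are unsaturated, divide calmodulin by precipitated scaffold, and set the vehicle value in each series to 100%. Then I will fit binding against log concentration for each series and report where it crosses 50%, with the spread across repeats. If it never crosses, I will say so. Provided viability and input protein levels hold steady, a falling curve means the drug reduces recovery of the complex in these cells.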